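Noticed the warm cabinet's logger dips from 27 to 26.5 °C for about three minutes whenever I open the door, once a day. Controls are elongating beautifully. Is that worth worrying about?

No, that's nothing to worry about. Half a degree for three minutes is tiny beside the temperature difference you're testing, and elongation reflects conditions over hours. The logger is also reading air, which changes faster than agar or soil, so the seedlings will feel even less of it. Your controls confirm that the treatment is working.

Carry on as you are. If your daily check falls during the dark period, move it into the light period, since stray light would matter more than the dip.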